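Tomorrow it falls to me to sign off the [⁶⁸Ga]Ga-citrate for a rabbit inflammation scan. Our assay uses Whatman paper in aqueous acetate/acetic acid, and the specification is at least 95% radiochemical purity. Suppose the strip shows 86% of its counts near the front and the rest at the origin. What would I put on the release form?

I would reject the batch. Paper in aqueous acetate can carry part of the free gallium up alongside the citrate. That differs from lab to lab, so before believing a pass I would compare separate eluate and product strips. But 86% is already below our limit, and any free gallium hiding in the front peak could only have raised the figure. The real purity would be 86% or worse, and no control strip could rescue it. I'd record the failure and request a fresh preparation.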